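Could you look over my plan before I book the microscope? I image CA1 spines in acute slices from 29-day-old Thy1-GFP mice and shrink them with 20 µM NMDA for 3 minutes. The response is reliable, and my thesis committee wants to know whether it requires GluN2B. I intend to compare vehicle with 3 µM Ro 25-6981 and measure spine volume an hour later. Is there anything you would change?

Your inhibitor binds the amino-terminal domain, leaving NMDA free to occupy GluN2B. That occupancy drives shrinkage without ion flow, so even a Ro 25-6981 dose that halves the current can make GluN2B look unnecessary. Switch to conantokin-G, which competes for the GluN2B glutamate site. Give slices 2 µM peptide or vehicle for 40 minutes before your baseline, and continue through the last stack. Keep your NMDA pulse, then compare relative volumes across animals at 50–60 minutes. If GluN2B is required, expect the peptide to prevent most of the loss.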